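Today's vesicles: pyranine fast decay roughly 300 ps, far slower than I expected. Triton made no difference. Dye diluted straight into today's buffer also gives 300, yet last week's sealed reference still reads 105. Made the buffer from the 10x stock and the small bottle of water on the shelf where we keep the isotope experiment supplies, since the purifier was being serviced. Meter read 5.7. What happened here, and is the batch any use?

The small bottle was almost certainly D2O, and the batch is probably fine. Pyranine transfers a deuteron about three times more slowly than a proton, and your buffer would be about 90% D2O, which fits 300 ps against 105. The Triton and free dye results point to the buffer, while the sealed reference clears the instrument.

To confirm it, weigh 1.00 mL from the bottle. D2O gives about 1.11 g, against 1.00 g for ordinary water. If the bottle is empty, today's buffer should be about 10% heavier than usual.

To recover the batch:

1. Make fresh buffer from the same stock with known H2O, keeping the concentration identical to avoid osmotic stress. Check that free dye in it gives about 105 ps. If it is still slow, remake the stock too.

2. Pass the vesicles through a G-25 desalting column equilibrated in that buffer, or dialyse against two changes of 100 volumes. Water crosses the bilayer in well under a second, so the interior exchanges while the dye stays trapped. If you have signal to spare, a 20-fold dilution leaves under 5% D2O, which is good enough for a quick check.

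3. Remeasure the decay, which may not come all the way down to 105 ps. Once external dye is removed, pyranine inside phosphatidylcholine vesicles can read around 200 ps in ordinary water, probably because it interacts with the membrane. If Triton brings a small sample to about 105, the exchange has worked.

The meter reading would not have warned you. A glass electrode calibrated in H2O reads about 0.4 low in D2O, so 5.7 corresponds to a pD near 6.1. Buffer pKa values rise by a similar amount, so the exchange should bring you back close to your normal pH without adjustment.

Keep an aliquot as it is, since it gives you an isotope comparison on the same preparation once both are free of external dye, and record today's data as approximately 90% D2O. Label the bottle, check anything else made from it, and tell its owner that it has been opened, as D2O picks up moisture from the air.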